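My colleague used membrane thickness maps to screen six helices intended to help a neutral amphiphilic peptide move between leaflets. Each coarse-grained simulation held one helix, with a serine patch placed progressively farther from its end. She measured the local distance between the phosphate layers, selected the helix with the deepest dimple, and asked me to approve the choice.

I would hold off. Thickness maps can miss a patch near the midplane, which eases crossing by depleting tails there without pulling water inward. Average the tail beads within 2.0 nm laterally of each helix and 0.5 nm vertically of the bilayer center. Rank by the shortfall relative to a fully hydrophobic helix, checking it against replica error, and count nearby water to settle close calls. Experience with this approach varies between labs, so compare calculated barriers for the new leader and her original pick.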